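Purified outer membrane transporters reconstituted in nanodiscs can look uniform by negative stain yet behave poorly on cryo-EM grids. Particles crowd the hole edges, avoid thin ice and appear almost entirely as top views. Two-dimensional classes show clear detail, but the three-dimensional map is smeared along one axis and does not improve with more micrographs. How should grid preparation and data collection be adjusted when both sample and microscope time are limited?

Preferred orientation is smearing the map, so stop collecting more untilted images of the same grids. Tilting is the surest fix and uses no new sample.

1. Collect a few hundred movies at 30 to 40 degrees, ideally on gold foil grids to limit motion. Use your usual dose, around 50 electrons per square ångström, with patch motion correction and local CTF estimation, then merge with the existing data.

2. Spend remaining sample on four to six grids. Try fluorinated octyl maltoside at 0.01 to 0.05% or fluorinated Fos-choline-8 at 0.5 to 1.5 mM, added just before freezing. These reduce air-water interface adsorption while usually sparing nanodiscs, but often require 3 to 5 mg/mL protein.

3. Vary blotting and target the thinnest ice that still holds particles, including near hole edges. Side views may need slightly thicker ice.

4. If protein is too dilute, try graphene oxide or 2 nm carbon at roughly 0.05 to 0.2 mg/mL, accepting extra background and possibly a different orientation bias.

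Before booking time, repick with a blob picker or Topaz, since top-view templates can miss existing side views. Judge each new condition from about 200 movies using 2D classes and angular coverage, then check directional FSC as data accumulate. If the bias persists, a bound Fab or a return to detergent may change the orientations.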